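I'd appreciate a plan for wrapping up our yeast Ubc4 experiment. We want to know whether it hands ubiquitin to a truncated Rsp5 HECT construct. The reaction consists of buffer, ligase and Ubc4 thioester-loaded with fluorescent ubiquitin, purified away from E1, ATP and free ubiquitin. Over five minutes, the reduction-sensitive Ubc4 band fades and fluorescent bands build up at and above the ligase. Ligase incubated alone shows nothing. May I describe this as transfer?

Yes, that reading is sound. An E2-dependent signal is ambiguous when the tube also holds E1, ATP and free ubiquitin. In that mixture, an E2 might promote conjugation merely by being present, and you would need a catalytically dead version and a charging test to show that it carried anything.

In your reaction, all the ubiquitin starts out attached to Ubc4, and there is no E1 to activate any that falls off. Label that becomes covalently attached to Rsp5 therefore came from the charged E2. You can finish with an ordinary time course.

1. Take a zero-time sample and several early points, quenching in nonreducing sample buffer.
2. Incubate charged Ubc4 without ligase in parallel to measure spontaneous discharge.
3. Quantify fluorescence in charged Ubc4, ligase conjugates and free ubiquitin as fractions of each lane's total.
4. Reduce a portion of each sample to distinguish ligase thioester from stable conjugates.
5. Repeat with an independently loaded batch.

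Plot the loss from Ubc4 beside the gain on Rsp5, and report transfer to this construct under your conditions.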